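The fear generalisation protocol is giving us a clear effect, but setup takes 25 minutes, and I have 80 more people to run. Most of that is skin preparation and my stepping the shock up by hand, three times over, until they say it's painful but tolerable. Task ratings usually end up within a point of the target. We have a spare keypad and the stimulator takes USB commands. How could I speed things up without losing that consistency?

I'd automate the stepping and keep your current endpoint, with volunteers rating on the keypad while the computer triggers the shocks. Self-triggered shocks tend to hurt less, so letting them fire their own could cost you that consistency.

1. Prepare the skin and attach the electrodes straight after consent, then do instructions and questionnaires while the gel settles. Keep the preparation itself unchanged, but lay everything out beforehand.
2. Script the first ascent with your existing steps and wording, delivering each shock a few unpredictable seconds after the previous rating.
3. Start the second ascent at about 60 to 70% of the first endpoint, skipping the uninformative low steps.
4. Run the third only if the first two differ by more than about 15%. Check this shortcut against your existing records first, because if people routinely go higher on the third run, you should keep it.
5. Confirm with two shocks at task timing, adjusting if ratings miss the target by more than a point.

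Build in a current ceiling, a maximum step and a stop key, test the script on a dummy load, and stay in the room. Check whether you need an ethics amendment.

Compare currents and task ratings for the first eight or so people with your earlier ones, and record the method used. If agreement worsens, restore all three full ascents but keep them automated.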